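In confocal single-molecule FRET of detergent-solubilized mGlu2, adding the modulator BINA raises the fluorescent background under 488 nm excitation, an effect known from bench experience rather than a quantified comparison. It is therefore unsafe to carry the usual saturating 10 µM dose over to a new donor dye on the assumption that an unlabeled ligand adds no signal.

Use 1 µM BINA with an AF488 donor. At this workable dose, bursts separate from background and give usable FRET histograms. With a saturating full agonist, it still promotes full reorientation of the Venus flytrap domains. Keep 10 µM for Cy3B or AF546 excited at 535 nm, and use one of these donors when you need the higher dose. State the dose difference when comparing results across sensors.

For AF488/AF647 measurements, passivate wells with 1 mg/ml BSA for at least 1 hour. Dilute the receptor to 30 to 100 pM in Tris-buffered salts at pH 7.4 with 0.005% LMNG, 0.0005% CHS and 0.005% GDN, then add 10 mM glutamate and 1 µM BINA. Start with 25 µW at 488 nm and 12 µW at 635 nm, and select bursts with at least 40 photons, a maximum interphoton time of 0.16 ms and a stoichiometry of 0.3 to 0.7.

Burst detection needs single molecules to stand well above background, and even a weak emitter at micromolar concentration can swamp a picomolar dye. Fluorescence scales roughly with concentration, whereas receptor occupancy saturates. The emitter here may be BINA itself, but an impurity or the stock solvent is also possible. Adding less of the same stock reduces all three, so it helps whichever is responsible.

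If your system differs or background stays high, compare protein-free count rates at 488 nm for buffer alone, buffer with solvent, and buffer with 1 and 10 µM BINA. Keep 10 µM if it is clean, use 1 µM and confirm saturation if only that dose is clean, replace a bright solvent, and otherwise try a new lot or a redder donor.

This experience covers BINA from one supplier in LMNG/CHS/GDN buffer on one homebuilt microscope. Other lots, other modulators, other blue-excited donors, detergent-free buffers and surface-based measurements are untested, so measure their background before assuming it is low. For mGlu2 burst measurements, default to 1 µM BINA with AF488 and 10 µM with Cy3B or AF546.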